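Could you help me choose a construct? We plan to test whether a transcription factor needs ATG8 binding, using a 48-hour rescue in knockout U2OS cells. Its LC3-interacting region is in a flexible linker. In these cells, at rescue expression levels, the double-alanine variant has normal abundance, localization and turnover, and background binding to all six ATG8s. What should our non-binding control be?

Whenever a small change serves as a zero, I ask whether enough activity survives to produce the response. With these motifs, a double-alanine mutant can lose LC3B yet keep most other ATG8 partners, so that rescue falsely suggests independence. That is why an uncharacterized motif calls for a deletion of the core and its C-terminal flank too, with both tested against every paralog.

The error needs a partner that still binds, however, and your variant is at background with all six under the conditions you will use. Two alanines suffice for many such motifs, and the smaller change is less likely to damage anything else. Use the double-alanine variant, beside wild type and empty vector.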